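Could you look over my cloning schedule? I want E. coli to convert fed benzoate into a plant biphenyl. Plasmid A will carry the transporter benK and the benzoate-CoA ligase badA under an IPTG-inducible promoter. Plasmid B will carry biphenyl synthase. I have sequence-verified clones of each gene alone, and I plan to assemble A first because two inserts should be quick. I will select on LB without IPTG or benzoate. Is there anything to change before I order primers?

Put biphenyl synthase on plasmid A, before or during the assembly that joins benK and badA. The three-gene plasmid may be much easier to obtain than the two-gene one.

Leaving out IPTG and benzoate does not guarantee an idle pathway. Promoters leak, and yeast extract can supply traces of benzoate derivatives. BenK imports them, and BadA turns them into thioesters that E. coli cannot use. The CoA pool is small, so even a trickle could tie it up and stop correct transformants from growing. The synthase releases CoA, and it can be slow because it only has to match that trickle.

1. Check every plasmid in the schedule, including intermediates, for uptake and activation without CoA release. Count LB as a possible source of substrate.
2. Check that the consumer can work in the cloning strain. Yours needs malonyl-CoA, which E. coli supplies.
3. Assemble all three genes so that they are expressed together. You can keep the second synthase copy on B, but it cannot protect cells that receive only A.
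4. If you also try the two-gene version and it keeps failing, drop it instead of sequencing more colonies. Defined medium and tighter repression are sensible but untested alternatives.
5. Sequence the recovered clones and confirm both activities, since losing either could also let a clone survive. Assay benzoyl-CoA formation. For uptake, compare growth with a transporter-free control across benzoate concentrations, such as 0 to 10 mM, with and without IPTG. Extra inhibition points to uptake, and extra inhibition without IPTG points to leak.

The evidence for this rescue is qualitative, and CoA depletion is an inferred cause, so I cannot give you a number of colonies to pick. You can probe the explanation by recovering and plating the two-gene assembly on both defined and rich media, then comparing the yield of correct clones.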